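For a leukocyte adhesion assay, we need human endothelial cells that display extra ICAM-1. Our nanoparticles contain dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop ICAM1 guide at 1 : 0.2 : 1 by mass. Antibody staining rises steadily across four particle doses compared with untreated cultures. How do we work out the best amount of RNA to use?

Surplus MS2-p65-HSF1 (MPH) can drive transcription without targeting, so rising staining leaves the guide unverified. Scaling total dose preserves MPH/guide, which must therefore be adjusted separately.

A tentative starting mass ratio is 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide). Your MPH/guide is 0.2/0.00625, or 32 times higher. Fixing guide at 100 ng gives 80 ng dCas9-VP64 and about 0.6 ng MPH.

Bracket that with zero and 0.1–100 ng MPH, pairing each well with a scrambled MS2-loop control. Both share the background, so their difference in percent positive estimates specific activation. Take the least MPH that nearly maximises it with scrambled staining near baseline.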